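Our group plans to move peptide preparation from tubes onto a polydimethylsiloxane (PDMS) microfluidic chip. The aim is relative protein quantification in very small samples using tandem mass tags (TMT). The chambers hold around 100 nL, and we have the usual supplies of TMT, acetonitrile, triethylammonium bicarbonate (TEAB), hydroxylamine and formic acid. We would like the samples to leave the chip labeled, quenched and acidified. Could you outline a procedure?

A quick copy of your tube protocol would get the quench wrong. Following hydroxylamine with formic acid in PDMS gives you darkened channels and bubbles that can displace samples or interrupt flow. It would then be easy to blame carbon dioxide from the TEAB and replace the wrong reagent. Change the quencher to Tris, whose primary amine captures the remaining TMT, and the problem is prevented with the same buffer and acid.

Use chambers coated with dodecyl maltoside, and carry out the TMT reaction for an hour in 10% acetonitrile with 100 mM TEAB. Follow it with 20 nL of a 200 mM Tris solution per chamber. Let that stand for one more hour, resisting the shorter wait you use with hydroxylamine, because liquids can be slow to mix on a chip. Afterward, add enough 10% formic acid to make the mixture 5%, and maintain 40 °C for 55 minutes.

Is this sure to work? You can rely on the Tris substitution to prevent this bubbling and darkening while permitting efficient labeling, and the recipe works in chambers of about your size. The behavior is known qualitatively from one chip design, however, so I can't say how strongly hydroxylamine would affect your particular PDMS formulation and geometry. That gives you no grounds to assume it would be harmless.

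Keeping hydroxylamine is only something to test if you have a real need for it. In that event, fill blank chambers on a spare chip with labeling buffer. Give half of them hydroxylamine and the others the same volume of Tris. Incubate, acidify and warm both sets identically, then compare them for bubbles and darkening before committing any samples.

Nothing you describe requires hydroxylamine, so build your procedure around the hour-long Tris quench.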